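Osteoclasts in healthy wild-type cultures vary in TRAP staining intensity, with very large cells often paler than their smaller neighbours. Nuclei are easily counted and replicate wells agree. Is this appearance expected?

Yes, that is expected. Very large osteoclasts spread their cytoplasm thinly, particularly on plastic or glass, so there is less stain in the light path than in small, compact cells. TRAP content also varies with maturity and secretion. With healthy cultures, clear nuclei and agreeing replicates, there is no reason to change your protocol.

Carry on counting TRAP-positive cells with three or more nuclei, including the pale giants, and keep the staining time the same across groups. If you are comparing conditions, record nuclei per cell or osteoclast area too, because extensive fusion can lower the cell count even when differentiation is strong.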